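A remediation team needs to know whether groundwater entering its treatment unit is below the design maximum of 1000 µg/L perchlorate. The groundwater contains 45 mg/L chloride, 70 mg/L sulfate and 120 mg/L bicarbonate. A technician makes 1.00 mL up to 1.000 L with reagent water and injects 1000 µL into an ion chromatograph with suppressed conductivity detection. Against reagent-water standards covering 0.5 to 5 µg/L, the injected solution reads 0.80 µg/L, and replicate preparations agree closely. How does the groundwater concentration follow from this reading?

A perchlorate peak's measured area depends on both the amount injected and the fraction of the peak that can be integrated. Write this as A = kVcR, where k is the response factor, V is the injection volume, c is the concentration in the vial and R is that fraction relative to a clean standard.

For reagent-water standards, R is 1 by definition, so the calibration slope is kV. Dividing a sample's area by this slope gives a reading m = cR. The true vial concentration is therefore c = m/R.

R falls below 1 when chloride, sulfate and other major anions are abundant enough to put perchlorate on the tail of their peak. With tens of mg/L in a large injection, R can be roughly 0.5 to 0.7 near 1 µg/L. It drops further as volume rises or perchlorate falls. In that setting, a precise reading of 0.80 could conceal a value above 1.

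What matters is the solution that reaches the column, and this one was diluted a thousandfold. The calculation runs as follows.

1. The dilution factor is D = 1000 mL / 1.00 mL = 1000.
2. The groundwater contributes only 0.045 mg/L chloride, 0.070 mg/L sulfate and 0.12 mg/L bicarbonate to the vial.
3. These traces cannot create the interfering tail, so R is effectively 1 and c = m = 0.80 µg/L.
4. This value lies inside the calibrated range, so the groundwater concentration is Dc = 800 µg/L.

The ordinary calculation is right. The team should report 800 µg/L with its usual uncertainty, which places the result below the design maximum. No recovery correction or anion removal is called for.

How much undiluted water suppresses the result is not agreed among laboratories. Anyone who later injects it neat should find their own R by comparing a low spike in similar perchlorate-free water with the same concentration in reagent water.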